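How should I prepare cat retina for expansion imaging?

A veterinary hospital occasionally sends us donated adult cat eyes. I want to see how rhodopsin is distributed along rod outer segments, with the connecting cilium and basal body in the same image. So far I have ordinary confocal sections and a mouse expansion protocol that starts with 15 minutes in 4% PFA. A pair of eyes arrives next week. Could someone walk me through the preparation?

**Best answer:** Fixation is your biggest decision. In dog retina, the mouse timing leaves outer segments badly damaged and unevenly swollen, probably because the stacked membranes are not stabilized enough. That would spoil a rhodopsin map, even though the cilia still look fine. Fixing about a hundred times longer protects them better, with similar expansion and ciliary protein localization. The evidence is modest and comes from dogs, and the shortest adequate time is unknown, so use your pair to compare schedules.

1. Take off the cornea and remove the lens and vitreous.
2. **Give one eyecup 3 hours in 4% PFA, then 24 hours in 2% PFA.** Give the other your usual 15 minutes.
3. Once they are fixed, take 5 mm punches from matching regions and lift the neural retina off the pigment epithelium. Save tissue for unexpanded sections. Keep the punches unfrozen, as cryosections can show mild damage.
4. Leave them overnight at 37°C in 2% acrylamide with 1.4% formaldehyde.
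5. Soak in initiator-free monomer solution for 90 minutes.
6. Polymerize with initiators, allowing 45 minutes on ice and 60 at 37°C. Note the gel diameter.
7. Heat in SDS buffer at 95°C for the full 90 minutes, since the long fix was established with this treatment. Expand and stain.

Judge preservation with rhodopsin and cone arrestin, looking for breaks or bulges absent from your unexpanded sections. Tubulin alone can miss them.

Assess expansion independently. Final gel diameter over starting diameter should be near 4.2. The connecting cilium's acetylated tubulin width over 201 nm should be near 3.8, assuming cats share that mouse reference width. Centrin belongs inside the axoneme and CEP290 outside.

Finally, compare any weak antibodies between the eyes, because equal brightness is not guaranteed. Adopt the long schedule if it gives better outer segments and passes these checks.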